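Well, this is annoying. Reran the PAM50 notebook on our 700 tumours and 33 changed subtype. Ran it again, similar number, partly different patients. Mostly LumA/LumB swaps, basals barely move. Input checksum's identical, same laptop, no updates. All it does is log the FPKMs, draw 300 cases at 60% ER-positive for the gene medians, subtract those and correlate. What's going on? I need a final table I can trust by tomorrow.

The random draw of 300 cases is almost certainly the cause. Without a fixed seed, each run picks different tumours, giving slightly different gene medians and therefore different correlations. LumA and LumB sit on a proliferation continuum, so many cases are nearly tied and tip across even with a draw this large, while basals are far from the other centroids and stay put.

To confirm, set a seed immediately before the draw, using set.seed(1) in R or random_state=1 in pandas, and run twice from a fresh session. The calls should be identical. If they aren't, compare the sampled IDs, sort the input by ID before sampling, and look for a second random step such as tie breaking.

A seed only freezes one arbitrary draw, so for the final table I'd add a second pass. Using your current calls on all 700 tumours, calculate each gene's mean uncentred log2 expression within each subtype. Average those means equally, omitting Normal-like if it's scarce. Subtract this reference from the original log2 values and correlate again. Every tumour can now contribute and common subtypes can't dominate, so the starting draw barely matters, though stable calls aren't necessarily biologically correct.

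To remove the sampling entirely, make the first pass with weighted gene medians from all tumours with known ER status, giving each ER-positive case a weight of 0.6 divided by the number of positives, and each negative 0.4 divided by the number of negatives. In R, matrixStats::weightedMedian does this. Averaging the medians from 1,000 draws, with a seed set once outside the loop, should give nearly the same answer.

Check stability by running both passes from ten or more random draws. Only a handful of calls should now differ between runs. Report the final subtype, runner-up, gap between their correlations and percentage of draws agreeing. I'd flag small gaps or agreement below about 80% as borderline, stating that this is a practical cutoff. Your 33 switchers should mostly have small gaps.

Before sending it, check that basals are mostly ER-negative and that LumB has higher proliferation than LumA, then save the reference with the table. If a downstream result depends on LumA versus LumB, repeat it without the borderline cases.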